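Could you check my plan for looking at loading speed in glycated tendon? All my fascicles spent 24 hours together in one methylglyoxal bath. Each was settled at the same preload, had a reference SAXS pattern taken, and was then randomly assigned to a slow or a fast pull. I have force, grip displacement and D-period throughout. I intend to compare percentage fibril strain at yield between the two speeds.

Percentage strain suits this experiment. It can mislead when the groups being compared have different starting periods, as when methylglyoxal shortens treated fibrils relative to untreated ones and their extra strain merely recovers that shortening. Your fascicles shared one bath, and speed was assigned after the reference pattern. Any shortening is common to both groups, and pulling speed cannot have altered the baseline.

Go ahead by taking each fascicle's reference period as D₀ and computing 100 × (D − D₀)/D₀ along its pull. Convert grip displacement to tissue strain and apply the same 0.2% offset definition of yield at both speeds. Match that moment to the X-ray record, taking particular care with timing in the fast pulls. Look at the peak shape before accepting the value, because glycated fibrils may divide into loaded and relaxing populations just after yield. Use two Gaussians if you see that.

Then report the fast-minus-slow difference in yield strain with a confidence interval. You can read it directly as the effect of loading speed on fibril extension in this glycated material.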